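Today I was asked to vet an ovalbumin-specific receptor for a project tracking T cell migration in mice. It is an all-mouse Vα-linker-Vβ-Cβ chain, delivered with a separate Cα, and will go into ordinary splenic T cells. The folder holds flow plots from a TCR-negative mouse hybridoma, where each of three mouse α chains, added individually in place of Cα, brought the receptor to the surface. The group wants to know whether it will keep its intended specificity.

These plots tell me little, because an α with no other partner will usually rescue such a chain. Splenic T cells have their own β, and we will supply Cα, so my test needs both. Mouse α chains pair readily with mouse Cβ, but here they are the realistic challengers and I'll keep them.

I'll compare the receptor alone, with Cα, and with each α, then give each α sample a full-length β, Cα, or both. I need a nonparental β from another Vβ family. Our Vβ stain reports mispairing only without Cα, while multimer shows how much binding remains in the complete mixture.

Specificity is chiefly threatened if another Vα displaces ours. To see that, I'll introduce a CDR3α point mutation that abolishes binding but preserves expression with Cα, then add intact parental α. Binding that returns despite both competitors would justify redesign.

The evidence for this approach is thin, and I can't assume it transfers to mice. I'll confirm in splenic T cells, comparing mutant plus parental α against mutant plus Cα across replicates.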